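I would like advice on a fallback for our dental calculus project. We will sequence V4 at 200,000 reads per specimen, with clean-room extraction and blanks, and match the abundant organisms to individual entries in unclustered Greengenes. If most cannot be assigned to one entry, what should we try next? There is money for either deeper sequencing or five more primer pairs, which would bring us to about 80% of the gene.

Most people would suspect too few reads, but 200,000 is ample for the abundant organisms.

What matters is that you are matching excerpts against a collection full of almost identical records. Longer excerpts dismiss many rivals, yet a record becomes identifiable only when its last rival goes, and the closest rivals are the likeliest to survive. The number of candidates can therefore collapse while the share of outright identifications rises modestly.

Your excerpts are the amplicons, and the survivors are entries that differ only where you have no reads. Deeper sequencing cannot separate them. Extra primers will help, but if you expect 80% of the gene to resolve most entries, you may spend the money and mistake a properly working panel for a failure.

V4 makes about a fifth of unclustered Greengenes sequences unique, and six error-free regions raise that to only about two fifths. Before ordering, amplify the whole database in silico with about two mismatches allowed per primer. Keep the bases you would actually read, without primers, and group identical patterns, treating failed amplification as its own state. Count the entries that amplify and stand alone, repeating as you add each region. Buy the pairs that contribute, fit one set of abundances to all regions, and expect to report many organisms as small groups.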